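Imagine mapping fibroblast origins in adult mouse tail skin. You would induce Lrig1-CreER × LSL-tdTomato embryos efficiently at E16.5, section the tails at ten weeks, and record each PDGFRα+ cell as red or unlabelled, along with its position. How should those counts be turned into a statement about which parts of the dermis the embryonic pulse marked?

The telling detail is the efficient Lrig1 pulse followed by an adult harvest. In back skin, that combination labels dermal sheath, reticular fibroblasts and occasional Sca1+ cells in the fat layer. The pattern is not established for tail, but deep dermis cannot be assumed blank.

Consider one compartment in one mouse, containing N PDGFRα+ cells, of which R are red. Its labelled fraction is f = R/N.

Recombination is permanent and inherited, so a red cell looks the same whether or not tamoxifen caused the event. Thus f = b + e, where b is the fraction that would be red anyway and e is the excess caused by induction.

One measurement cannot fix two unknowns. Substituting the reticular fraction for b assumes the very restriction being tested. Instead, obtain b from about three never-induced mice matched for genotype, age and hair cycle stage:

e = mean f(induced) − mean f(never-induced).

Calculate this for every tail compartment, separating sheath from reticular dermis. If upper dermal labelling is good and both groups lack reticular and fat layer label, call the trace restricted. Otherwise, credit the pulse with e in each compartment.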